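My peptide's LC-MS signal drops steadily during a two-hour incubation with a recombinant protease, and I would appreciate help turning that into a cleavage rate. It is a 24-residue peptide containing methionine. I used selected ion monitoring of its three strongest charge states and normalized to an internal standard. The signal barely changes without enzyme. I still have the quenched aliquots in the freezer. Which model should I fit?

Curves like yours arise whenever molecules leave the mass being monitored. Cleavage does that, but so does oxidation of methionine, which leaves the backbone whole and can involve close to half the peptide in two hours. Your steady control does not separate the two, since an enzyme preparation might itself promote oxidation. That possibility is poorly characterized, so check your own aliquots before fitting anything.

1. Acquire full scans of the starting and final samples, searching for fragments and oxygen additions.
2. Rerun the series, adding channels 15.999n/z above each existing ion, where z is its charge and n is one, two or any higher oxygen count seen.
3. Integrate all full-length peaks, including earlier-eluting sulfoxides, and add them together. Divide by the internal standard area to obtain R, then plot 100 × R(t)/R(0).

Fit a decay if this total falls and fragments accumulate. If it stays level without fragments, and the enzyme cuts a known substrate, report no detectable cleavage and state the oxidized fraction. If it falls without fragments, investigate unequal signal responses, adsorption or other modifications.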